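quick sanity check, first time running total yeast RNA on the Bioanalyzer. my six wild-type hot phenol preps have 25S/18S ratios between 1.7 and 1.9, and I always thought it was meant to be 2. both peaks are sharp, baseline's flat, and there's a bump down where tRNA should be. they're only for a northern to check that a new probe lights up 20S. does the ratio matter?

No, 1.7 to 1.9 is fine. Yeast 25S and 18S are about 3.4 and 1.8 kb, so equal numbers of each give a mass ratio of roughly 1.9, and 2 is just a rule of thumb. Sharp peaks and a flat baseline are better evidence of intact RNA, and the bump is tRNA plus 5S and 5.8S, which hot phenol recovers well.

Go ahead with the northern, using about 5 µg per lane on a 1.2% denaturing agarose gel. Provided your probe sits in ITS1 between sites D and A2, expect a clear 20S band at about 2 kb, perhaps with faint larger precursors. Stain the membrane with methylene blue and mark 18S before hybridising, so you can confirm that your band runs just above it.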